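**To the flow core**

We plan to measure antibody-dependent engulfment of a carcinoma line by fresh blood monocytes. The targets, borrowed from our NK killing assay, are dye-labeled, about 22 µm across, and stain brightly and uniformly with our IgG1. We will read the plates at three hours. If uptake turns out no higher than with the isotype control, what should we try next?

**Reply**

Scarce antigen is the usual suspect, but bright, uniform staining makes that unlikely.

Your targets, though, are wider than the cells meant to ingest them. Killing can proceed across a small patch of contact, while ingestion requires the membrane to close around the whole object. An antibody can therefore do its job and still produce no uptake, and you might discard it wrongly.

This can happen in HIV assays, where monocytes may fail to take up infected CEM-NKr cells yet ingest the smaller primary CD4+ T cells. Size is the probable reason, and results differ among labs. For your carcinoma line it is only a suspicion.

To check it, change the target before changing the antibody. Find cells smaller than monocytes with similar antigen staining, preferably primary cells, and run both targets with the same monocytes, antibody titration and isotype control. Start at three monocytes per target, and image some positives to confirm whole-cell uptake. If only the smaller cells go in, the line is the obstacle, though size would remain unproven, and you should assess the antibody on the smaller target.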